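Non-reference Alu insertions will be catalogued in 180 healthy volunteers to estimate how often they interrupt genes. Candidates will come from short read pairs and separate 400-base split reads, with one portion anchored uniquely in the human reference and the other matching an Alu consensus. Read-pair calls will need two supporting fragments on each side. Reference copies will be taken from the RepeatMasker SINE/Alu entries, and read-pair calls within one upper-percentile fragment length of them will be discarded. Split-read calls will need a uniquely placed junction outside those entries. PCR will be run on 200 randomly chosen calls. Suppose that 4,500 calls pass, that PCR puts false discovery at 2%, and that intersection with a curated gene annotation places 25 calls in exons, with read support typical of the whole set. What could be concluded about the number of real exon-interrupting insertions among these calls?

Applying 2% to 25 calls gives half a false call, which suggests that nearly all are real. That calculation requires exonic calls to be as reliable as the rest. A random sample of 200 would contain only about one of them, so the PCR has hardly tested this. What it does tell me is that the whole catalogue holds about 90 false calls, and possibly over 200, given that the estimate rests on four failures.

Where would those errors fall? Real insertions in exons are often harmful, so selection has removed many before they could appear in healthy volunteers. Artifacts face no such selection. If exons cover a few percent of the callable genome, even evenly scattered errors would put two or three among my 25, already several times the overall rate.

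They may not be evenly scattered. The filters deal with ordinary mismapping around annotated Alus, and requiring support on both sides makes isolated chimeric fragments a small worry. However, SVA elements and 7SL-derived sequences resemble Alu while being annotated under other names, so they can match the consensus yet escape the mask. Exons also provide good unique anchors, and a non-reference processed gene copy lying beside an Alu elsewhere can yield reads that anchor in the parent gene's exon. Such errors arise from real DNA and can have perfectly typical read support. Just fifteen of the 90 landing in exons would make most of the exonic calls wrong without changing the overall 2%.

I have no evidence that the concentration is that severe, and my guess is that many of the 25 are real. I am confident, though, that these data do not justify saying that 24 or 25 are, or provide a dependable corrected count. I would describe them as 25 candidates, then run PCR across every site in a carrier and sequence the products to confirm an Alu junction within the exon. The number confirmed is the one I would report as exon-interrupting insertions.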